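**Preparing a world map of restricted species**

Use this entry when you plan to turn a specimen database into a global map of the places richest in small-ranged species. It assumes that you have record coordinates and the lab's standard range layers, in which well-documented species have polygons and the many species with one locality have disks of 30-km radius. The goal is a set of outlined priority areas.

1. Weight each species by 1/(A + c), with range area A in km² and c initially 60,000. Plain 1/A lets the disks dominate, scattering small hotspots that may merely trace collecting.
2. Sum by cell and outline the top 10% of land in an equal-area projection, so that cells are comparable.
3. Repeat at c = 0, 15,000 and 120,000, since excessive damping approaches ordinary richness.
4. Overlay record density and known endemic areas to choose among these. Damp little if good surveys confirm the tiny ranges. Otherwise, pick a c that fades specks in unsampled land but preserves known small centers.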